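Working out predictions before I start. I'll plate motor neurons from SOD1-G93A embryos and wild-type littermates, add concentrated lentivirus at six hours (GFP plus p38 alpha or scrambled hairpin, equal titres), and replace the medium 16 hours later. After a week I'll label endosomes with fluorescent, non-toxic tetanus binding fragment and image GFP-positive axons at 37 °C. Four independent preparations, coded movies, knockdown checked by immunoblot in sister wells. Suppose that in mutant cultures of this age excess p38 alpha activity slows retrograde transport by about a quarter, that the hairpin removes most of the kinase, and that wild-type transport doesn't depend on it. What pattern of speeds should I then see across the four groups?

My readout is the displacement of labelled endosomes over time, so altered probe uptake should mainly change how many carriers I see, with little effect on their speed. Choosing GFP-positive axons keeps untransduced cells from diluting the effect.

Could the virus itself activate p38 and hide the genotype difference? That stress would have to persist for about six days after the medium change, which seems unlikely in healthy cultures, and both scrambled groups get the same exposure. Could an off-target hairpin effect mimic rescue? It would need to raise speed by about a third, and a general acceleration that large should also appear in wild type. If there were no rescue at all, both mutant groups would stay equally slow.

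So I expect one slow group and three similar ones. Setting scrambled wild type to 100%, wild type with knockdown should be about 100%, scrambled mutant about 75%, and mutant with knockdown close to normal, roughly 90 to 100% depending on residual kinase activity. The telling result is that the hairpin speeds transport only in the mutant.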